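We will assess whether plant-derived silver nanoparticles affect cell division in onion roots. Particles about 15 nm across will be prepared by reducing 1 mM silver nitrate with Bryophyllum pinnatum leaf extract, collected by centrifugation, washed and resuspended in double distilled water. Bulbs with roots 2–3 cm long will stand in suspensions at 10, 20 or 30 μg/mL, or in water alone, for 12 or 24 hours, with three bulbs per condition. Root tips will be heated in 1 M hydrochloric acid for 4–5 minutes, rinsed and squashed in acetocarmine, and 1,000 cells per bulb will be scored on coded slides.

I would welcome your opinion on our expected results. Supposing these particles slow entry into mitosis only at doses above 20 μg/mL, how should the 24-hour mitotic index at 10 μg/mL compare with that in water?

The particles are made from silver nitrate, and dissolved silver can itself suppress division in onion roots. To affect this comparison, however, enough would have to survive both reduction and washing. The starting solution contains about 108 μg/mL of silver, much of which becomes particles. Pelleting and washing should each dilute the dissolved remainder by roughly tens of times, leaving only traces in a 10 μg/mL suspension, so carryover is unlikely to matter.

On your supposition, 10 μg/mL is well below the threshold, and the 24-hour mitotic index should be about the same as in water. Expect small differences from variation between bulbs, and compare the groups using the three bulbs as replicates.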